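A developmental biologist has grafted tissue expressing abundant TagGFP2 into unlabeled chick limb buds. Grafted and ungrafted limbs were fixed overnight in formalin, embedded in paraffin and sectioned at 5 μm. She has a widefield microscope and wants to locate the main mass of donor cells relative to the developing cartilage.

Let a cell start with brightness B and retain fraction f after processing. Over background A, it measures A + fB. Although f is unknown, large B can make fB obvious. Going straight to antibodies may therefore waste two days, while heat retrieval can lower f further.

It follows that you should first dewax, rehydrate, mount with DAPI and image grafted and ungrafted limbs identically.

However, f can approach zero, and outcomes vary among laboratories, reporters and tissues. Immunostain an adjacent section to validate a known graft, and whenever signal is faint or missing.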